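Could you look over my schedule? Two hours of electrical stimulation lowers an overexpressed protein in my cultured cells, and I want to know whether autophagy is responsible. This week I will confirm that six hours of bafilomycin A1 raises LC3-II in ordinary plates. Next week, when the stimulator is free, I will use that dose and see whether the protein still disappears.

Move your drug check to next week. Stimulation may largely remove the signs of inhibition, which ordinary plates would never reveal. Run sham dishes with and without bafilomycin beside treated dishes stimulated for the final two hours. Leave the drug on, and collect everything the moment the current stops, since waiting could hide the effect. Blot LC3-II against a loading control. Protein loss argues against autophagy only if the drug's LC3-II increase survives stimulation. This concern rests on limited evidence, and the comparison will show whether it affects you.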